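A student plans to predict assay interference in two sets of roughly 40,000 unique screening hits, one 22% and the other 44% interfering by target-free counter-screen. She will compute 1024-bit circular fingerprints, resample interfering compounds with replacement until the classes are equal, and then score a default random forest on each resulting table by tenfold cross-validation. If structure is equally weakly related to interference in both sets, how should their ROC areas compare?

A default random forest grows deep trees that nearly memorise their training compounds. Cross-validation normally handles this: chance patterns among 1024 bits do not predict unseen compounds, so they do not inflate the score. Here, however, resampling precedes splitting, so identical copies of an interfering compound land in both training and test folds, where the forest simply recognises them.

The leakage depends on the imbalance. In the 22% set, 8,800 interfering compounds are expanded to 31,200 rows, about 3.5 each, and roughly 95% of test positives will have a copy in training. In the 44% set, 17,600 become 22,400, about 1.3 each. Roughly 40–70% will have a training copy, depending on whether she tops up the class or redraws it entirely.

Both ROC areas will therefore be inflated, and the 22% set will look clearly better, probably above 0.95, despite equally weak structural information. She should split first and resample only within training folds, which should give similar, modest areas.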